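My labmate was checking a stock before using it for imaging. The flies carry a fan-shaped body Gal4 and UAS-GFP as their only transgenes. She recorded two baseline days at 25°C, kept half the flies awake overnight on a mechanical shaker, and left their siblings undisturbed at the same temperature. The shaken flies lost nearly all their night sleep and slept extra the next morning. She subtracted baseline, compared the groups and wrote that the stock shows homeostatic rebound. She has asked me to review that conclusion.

Her reading is reasonable. Opposite changes in sleep deserve an anatomical check when the first is produced by activating Gal4-expressing neurons. A brain driver may also activate ventral nerve cord cells, and those can be responsible for the second change. Repeating with tsh-Gal80 then tests whether each phase survives without cord expression.

Here, Gal4 drives only GFP. The shaker caused the sleep loss, and no neurons were activated through the driver. Silencing Gal4 in the cord would merely remove a fluorescent label, so the review should follow the ordinary steps for a deprivation experiment.

1. Check that the two baseline days are stable and similar between groups. Sleep should be scored as at least five minutes without movement, with dead flies excluded consistently.

2. Confirm the loss for each shaken fly by comparing the deprivation night with its baseline night. Any inclusion threshold, such as losing 90% of night sleep, should be fixed before looking at recovery.

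3. Choose one recovery window, such as the first six hours after lights-on, and use those same hours at baseline.

4. Calculate rebound = (shaken recovery sleep − shaken baseline) − (undisturbed recovery sleep − undisturbed baseline). Compare the individual changes between groups and give a confidence interval.

5. If she wants the fraction recovered, divide that rebound by the minutes lost, corrected against the undisturbed flies in the same way. Partial recovery is normal.

6. Look at activity while awake and at the following day's sleep. Normal movement and a return towards baseline argue against injury. Video and a brief arousal test can confirm that the extra inactivity is reversible sleep.

7. Repeat with another batch of the same age and sex.

Her subtraction and sibling comparison are the right analysis. Provided these routine checks pass, she can keep the conclusion and begin imaging without any additional crosses.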